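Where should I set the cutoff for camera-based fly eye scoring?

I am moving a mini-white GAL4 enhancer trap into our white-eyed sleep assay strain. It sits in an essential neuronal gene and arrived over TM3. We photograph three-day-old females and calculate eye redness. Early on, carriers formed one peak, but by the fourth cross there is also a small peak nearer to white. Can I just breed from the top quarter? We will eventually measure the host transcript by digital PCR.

Extra peaks like this can arise when a chromosome carries two mini-white insertions, one of them undocumented. The balancer keeps them together, but in females without it they recombine apart. Each site produces its own amount of pigment, so a weakly coloured insertion becomes visible only after it leaves its darker partner.

Your low peak could therefore be the enhancer trap you want, and a high cutoff would remove it. A camera cannot identify an insertion site any better than your eyes can. Use the scores to form groups, and let DNA choose among them.

1. Keep imaging at a fixed age and sex in every generation. Set up single-female lines from each pigmented peak, especially the lowest.
2. Once larvae appear, test each mother with one primer in the element and another in the neighbouring gene sequence. Also amplify a fragment inside the element and an ordinary genomic locus. Run the TM3 stock and sleep strain alongside.
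3. Select lines with the junction band. Those with the internal band but no junction carry an element elsewhere, and one is worth saving as a control. If none has the junction, begin again from the TM3 stock.
4. Cross onward until carriers give a single pigmented peak, since a positive mother might have both elements. Genotype the final line too.
5. Compare transcript levels and sleep with noncarrier siblings.

Do not substitute a lethality test, as both insertions may be homozygous lethal. Digital PCR of the transcript will not settle identity either. The correct heterozygote might be down by just a quarter, and a wrong line can be up by a third or so, for reasons that are not understood.

Evidence here is sparse, so the low peak is only a candidate. You can also use digital PCR on genomic DNA to count elements, which catches copies too close together or too alike in colour to sort.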